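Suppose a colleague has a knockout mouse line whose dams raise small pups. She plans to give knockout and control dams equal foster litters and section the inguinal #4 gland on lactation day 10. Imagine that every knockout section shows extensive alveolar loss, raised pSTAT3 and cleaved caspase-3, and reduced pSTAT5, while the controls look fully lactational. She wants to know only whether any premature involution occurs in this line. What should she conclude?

Some of you will want to send her back for a thoracic gland, so let us recall when that matters. In dams lacking STING function throughout the body and nursing foster litters, the thoracic #3 glands have involuted by mid-lactation, while #4 in the same animal has normal pSTAT3, cleaved caspase-3 and pSTAT5. Anyone who reads that #4 section as speaking for the whole mouse misses the involution. The danger lies in trusting a negative result from one position.

Now look at what our colleague has. Her #4 result is positive, with both the tissue loss and the full marker pattern, and her question is whether involution happens anywhere. An involuted #3 would leave the answer at yes. So would a healthy one. She would need other glands to describe how far the involution extends or to investigate the pups' growth, but she has asked neither question.

She should compare her sections with the day-matched controls as usual, count each dam as one replicate, and report premature involution in the #4 glands of this line.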